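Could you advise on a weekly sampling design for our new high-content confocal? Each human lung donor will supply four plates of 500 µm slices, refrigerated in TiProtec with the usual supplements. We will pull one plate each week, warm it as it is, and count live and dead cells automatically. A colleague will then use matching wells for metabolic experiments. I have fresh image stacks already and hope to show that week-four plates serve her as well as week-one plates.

Your confocal could count perfectly and still pass tissue she cannot use. The usual supplements include two iron chelators, LK 614 and deferoxamine, which can suppress later metabolism without changing the live fraction. Relative to chelator-free storage, plan on similar activity through week two, around half at week three and only a fifth at week four.

I would run the whole series without either chelator, so that formulation stays constant, and add a functional readout.

Take each donor's Alamar Blue baseline after an overnight rest. At every withdrawal, warm the plate for three hours at 37 °C, then transfer three punches to Alamar Blue in warm, phenol-red-free DMEM/F-12 for two hours. Plot 100 × (stored − blank) / (baseline − blank) against time.

This effect has not been widely confirmed, so give each plate some randomized, slice-matched wells with chelators, and let the late metabolic readings decide. Do not assume the weeks are interchangeable, either. Roughly half of fresh activity disappears within a month even without chelators, so schedule her key experiments in the first fortnight.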